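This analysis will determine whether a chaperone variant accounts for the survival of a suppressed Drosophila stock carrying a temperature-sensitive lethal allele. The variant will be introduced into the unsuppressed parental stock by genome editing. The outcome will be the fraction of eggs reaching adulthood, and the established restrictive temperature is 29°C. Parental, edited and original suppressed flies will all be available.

Edited and parental flies will be compared at both 29°C and a slightly lower temperature, because a reconstructed suppressor can appear nearly inactive under standard restrictive conditions. Half a degree of cooling exposes rescue for one C. elegans allele, and this comparison will check for similar behavior in our flies. A clear advantage over the parent at either temperature will retain the variant. Failing that, we will revert it in the suppressed stock and compare with unreverted flies at 29°C. We will retain it if rescue is abolished or clearly diminished, and otherwise exclude it.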